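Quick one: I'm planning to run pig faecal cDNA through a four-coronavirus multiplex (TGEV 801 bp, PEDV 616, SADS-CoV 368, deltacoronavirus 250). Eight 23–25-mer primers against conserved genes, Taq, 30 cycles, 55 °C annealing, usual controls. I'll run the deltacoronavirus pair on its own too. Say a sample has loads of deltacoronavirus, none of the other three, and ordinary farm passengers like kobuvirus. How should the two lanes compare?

Multiplex PCR is usually worked out on clean plasmids or cDNA from viral isolates. Scoring by size then relies on the intended templates being the only ones that can support efficient amplification. Faecal cDNA is far more complex, containing pig, bacterial, dietary and passenger virus sequences, so the question is whether that assumption survives.

Eight primers offer more pairings than two, and annealing at 55 °C tolerates some mismatches. A false band nevertheless requires two sites with well-matched 3′ ends, facing each other at an amplifiable distance. To be mistaken for another coronavirus, the product must also fall near 368, 616 or 801 bp. Kobuvirus is a picornavirus with a genome of about 8 kb and no close nucleotide similarity to coronaviruses. As a rough estimate, a chance match to the last 12 bases of any of eight primers occurs about once per hundred such genomes, counting both strands. Two suitably placed matches are far rarer. Genes conserved within a coronavirus species do not imply shared primer sites in unrelated families. Bacterial and host sequences offer more opportunities, but these would usually give at most faint products or haze beside an abundant, perfectly matched target.

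The method also assumes that pooling leaves the correct pair working efficiently. With the other three viruses absent, there are no competing target products, and the unused primers can take only a modest toll through dimers. Any faecal inhibitors are shared by both reactions, and a heavy template load gives ample margin.

Both lanes should therefore show one strong band at 250 bp, of similar intensity, with nothing at 368, 616 or 801 bp. The multiplex band may be slightly weaker, with a little more primer-dimer near the bottom of the gel, but kobuvirus and similar passengers should not add a diagnostic band.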